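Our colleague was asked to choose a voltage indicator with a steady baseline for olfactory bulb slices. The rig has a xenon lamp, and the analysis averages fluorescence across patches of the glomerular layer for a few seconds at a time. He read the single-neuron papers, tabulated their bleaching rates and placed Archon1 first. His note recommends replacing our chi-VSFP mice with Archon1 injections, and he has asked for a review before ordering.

Drift in a lamp-lit tissue average reflects everything fluorescing there, so bleaching rates from laser-lit neurons cannot rank these options. The switch could make our baseline worse. Lamp-excited Archon1 may give dimmer images and lose several percent in three seconds, while chi-VSFP may lose around one percent. Support for that expectation is slim, and expression levels could change it. Before replacing anything, he should image a few slices of each kind without stimulation, using our normal exposure. He should then rank them by unfiltered percentage loss, 100 × (F_start − F_end) / F_start, reporting brightness alongside.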